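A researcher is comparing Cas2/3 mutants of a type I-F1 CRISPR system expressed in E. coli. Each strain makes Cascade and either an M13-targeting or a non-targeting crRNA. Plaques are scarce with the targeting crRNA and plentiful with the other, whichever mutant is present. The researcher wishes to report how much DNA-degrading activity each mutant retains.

Question 1. What do these plates establish about the mutants?

They show reduced plaques and leave degradation untested. Cascade can suppress M13 through binding alone, so even a dead mutant may resemble wild type. The non-targeting crRNA abolishes binding and degradation at once. The missing control keeps Cascade and the targeting crRNA but omits Cas2/3.

Question 2. Which measurement should come next?

Measure transformation with a multicopy plasmid carrying the PAM and a fully complementary protospacer, since efficient interference against it needs Cas2/3. Transform a non-target plasmid separately, and plate dilutions with inducer and selection for all plasmids. The score is non-target divided by target colonies per microgram. Include wild type and Cascade alone in at least three independent experiments.

Question 3. Does a score well above one prove that a mutant works?

No, because Cascade itself partly inhibits plasmid transformation. Only an excess over the Cascade-only score counts, and the gap between the two controls must clearly exceed replicate variation. Direct confirmation of degradation comes from purified proteins.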